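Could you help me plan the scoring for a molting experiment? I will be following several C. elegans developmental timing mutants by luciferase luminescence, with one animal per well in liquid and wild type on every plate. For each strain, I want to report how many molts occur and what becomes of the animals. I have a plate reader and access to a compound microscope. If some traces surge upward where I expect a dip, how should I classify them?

Classify them as suspected defective molts, and examine their heads before concluding that they burst, died or stopped molting. In liquid-grown lin-28; lin-46 double nulls, a rise replaces the fourth dip in roughly half the animals and accompanies failed shedding of the pharyngeal cuticle. Counting dips misses what is likely an attempted molt, and calling every rise bursting can blame the wrong tissue.

Begin by numbering molts in order within each trace, since mutant stages can lengthen. Clean traces just need a dip count. Suspect failed shedding when a rise replaces a dip, and consider bursting when it follows a completed fourth molt.

Next, stop the run after the rise and recover animals from the wells, each matched to its trace. For that double mutant at about 22.5 °C, this works 52 hours after loading synchronized first-stage larvae, not embryos. For other strains, go by their traces. Don't substitute agar-grown animals, as the limited evidence suggests the defect is specific to liquid.

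Then compare them with same-genotype animals that dipped normally on that plate, or with wild type if none did. Use differential interference contrast to score both head and vulva for attached mouth cuticle, a torn pharynx or rupture.

Report completed and attempted molts separately, with culture conditions. Three dips and a rise with confirmed shedding failure means three completed molts and a defective fourth.

Is this sure to explain your surges? You can rely on the association at the double mutant's fourth molt in this assay, and examining animals is a workable way to identify the defect. Elsewhere, failed shedding is only a possibility worth checking. Animals lacking just the LIN-28 b isoform, for example, share the trace pattern without confirmed anatomy. So build recovery into each run, and classify each animal by what you find at its head and vulva.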